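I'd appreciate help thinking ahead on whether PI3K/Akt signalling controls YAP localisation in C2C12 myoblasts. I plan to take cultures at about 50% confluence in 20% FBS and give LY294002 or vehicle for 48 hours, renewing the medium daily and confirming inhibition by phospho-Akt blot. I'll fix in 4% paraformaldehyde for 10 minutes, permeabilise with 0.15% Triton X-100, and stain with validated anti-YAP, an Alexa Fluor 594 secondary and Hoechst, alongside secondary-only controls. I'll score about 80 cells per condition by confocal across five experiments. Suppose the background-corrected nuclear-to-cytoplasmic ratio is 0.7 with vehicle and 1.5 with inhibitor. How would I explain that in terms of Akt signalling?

The tempting explanation is that Akt promotes YAP phosphorylation and cytoplasmic retention by 14-3-3 proteins, so inhibiting the pathway lets YAP accumulate in the nucleus. Before accepting that, consider how crowded the two cultures will be when you fix them.

C2C12 cells in 20% FBS double roughly every 12–18 hours. Starting at 50% confluence, your vehicle cultures will be confluent within about a day and tightly packed by 48 hours. LY294002 strongly slows proliferation, so the treated cultures will probably remain much sparser, with more room for each cell to spread.

That matters because YAP is very sensitive to density. Cell contact and reduced spreading activate Hippo signalling and move YAP into the cytoplasm, whereas sparse myoblasts keep it mainly nuclear. Crowding alone could therefore give about 0.7 with vehicle and 1.5 with inhibitor. Indeed, 0.7 is low for proliferating myoblasts, which suggests that the controls may be the cells that changed. The phospho-Akt blot confirms that the drug worked, and the staining controls support the measurement, but neither separates these explanations. Five experiments would reproduce the same density difference five times.

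To separate them, treat sparse cultures for about 1–4 hours, before cell numbers diverge, and repeat this in equally dense cultures, where there is room for the nuclear signal to rise. For the 48-hour experiment, seed at several densities and compare YAP ratios at matched final density, using your Hoechst counts. If a shift persists, confirm it with a selective Akt inhibitor, since LY294002 also inhibits mTOR and other kinases.

As planned, the result could not be attributed to Akt control of YAP. The likeliest explanation is that the vehicle cells became confluent and excluded YAP from their nuclei, while the growth-inhibited cells stayed sparse enough to keep it there.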